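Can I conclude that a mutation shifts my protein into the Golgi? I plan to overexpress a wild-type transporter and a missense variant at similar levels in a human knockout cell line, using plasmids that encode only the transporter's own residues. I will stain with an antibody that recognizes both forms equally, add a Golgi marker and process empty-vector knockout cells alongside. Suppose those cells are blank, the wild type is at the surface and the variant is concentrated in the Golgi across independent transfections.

The usual approach is to compare mutant and wild type under identical conditions and credit the mutation with the difference. Its flaw appears with overproduced fluorescent fusions, where the mutant's pattern can depend on the label even though the wild type looks the same with each. A weakened Tetrahymena ciliary kinase behaves this way, and it is the reason to repeat such comparisons with an unrelated monomeric tag.

Your plasmids encode the transporter alone, however. No fluorescent protein is attached while it travels through the cell, so there is nothing to swap. Your blank knockout cells also address antibody background, which could otherwise pass for an accumulation.

Go ahead with the ordinary comparison. Acquire both sets of images with the same settings, outline the Golgi using its marker, and calculate the fraction of each cell's transporter signal inside that outline. Compare the two forms across your independent transfections. If the difference is as you describe, report that the mutation increases Golgi accumulation at this level of overexpression.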